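A baseline recorded with a probe is a baseline under treatment. Slow calcium indicators, strongly expressed in the mouse dentate gyrus, raise the excitability of the neurons they monitor, possibly by binding their calcium. Activity that seems natural is then partly the indicator's doing.

The error can also run downward. Recording pipettes can miss connections in rat brain slices, possibly because nucleotides escaping from them dampen synapses. A well-connected circuit then appears sparse, however stable the recordings are.

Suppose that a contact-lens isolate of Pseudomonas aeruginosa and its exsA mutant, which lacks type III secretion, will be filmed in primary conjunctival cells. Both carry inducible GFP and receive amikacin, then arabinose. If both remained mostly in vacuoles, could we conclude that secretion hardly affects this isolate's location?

Induction, like the indicator and pipette, touches every specimen observed. In one strain background it can lower secretion and cytoplasmic spread, for unknown reasons, while null mutants stay vacuolar regardless. That is only a suspicion in this isolate, but it would leave the conclusion unsupported.

Image the parent with an inducer-free, type III secretion promoter GFP reporter too. This misses secretion-off bacteria, so more spread alone would not settle matters. Also compare EGTA-triggered secretion on a gel, with and without the inducible plasmid and arabinose. Unless induction preserves both secretion and spread, use the reporter for the parent and confine arabinose to the mutant.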